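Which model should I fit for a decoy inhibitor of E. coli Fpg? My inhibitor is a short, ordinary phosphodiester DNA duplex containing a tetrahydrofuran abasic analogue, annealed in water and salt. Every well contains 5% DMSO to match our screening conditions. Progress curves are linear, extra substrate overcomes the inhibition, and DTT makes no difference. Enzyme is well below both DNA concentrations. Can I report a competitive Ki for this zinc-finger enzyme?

Best answer: Yes, the standard competitive fit suits these data.

Kinetic patterns do become untrustworthy with Fpg when the inhibitor is a thione, such as 2-thioxanthine, that has been kept in DMSO. Some of it can become a disulfide, which drives zinc out of the finger even with an equal amount of DTT around. That situation calls for stock analysis, zinc release measurements and a TCEP control.

Your inhibitor, though, is plain DNA with no thiol or thione from which a disulfide could form. The DMSO in your wells does not change that, and indifference to DTT is just what you would expect of a decoy sitting in the DNA-binding site.

Fit all the untransformed initial rates together to

v = Vmax[S]/(Km(1 + [I]/Ki) + [S]),

where [S] is substrate and [I] is decoy. Share Vmax, Km and Ki across the curves, and use substrate concentrations on both sides of Km. Look over the residuals as usual, then report Ki with its confidence interval, the temperature and the salt concentration.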